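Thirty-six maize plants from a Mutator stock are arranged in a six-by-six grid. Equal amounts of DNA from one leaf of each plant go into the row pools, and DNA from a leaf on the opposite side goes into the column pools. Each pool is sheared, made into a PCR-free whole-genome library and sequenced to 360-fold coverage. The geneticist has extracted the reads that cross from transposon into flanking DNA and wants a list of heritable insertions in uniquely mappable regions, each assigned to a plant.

The usual approach requires both junctions, their target-site duplication and roughly the read support expected of a heterozygote. Its flaw appears when libraries are amplified from the transposon's terminal repeat. Each junction then has its own efficiency, and small differences compound over many cycles until real insertions look weak or lose an end.

These libraries were made without PCR. Both junctions are sampled much like any other genomic sequence, so the usual approach is sound.

A heterozygous insertion occupies one of twelve chromosome copies in a six-plant pool. Expect about 360/12 = 30 reads across each junction, somewhat fewer after requiring enough sequence on both sides to align. At that depth, chance alone will hardly ever remove an end.

Require left and right junctions with the nine-base duplication, and support compatible with at least one chromosome copy, allowing for sampling noise. Assign sites found in one row and one column to the plant at their intersection. Set aside one-ended sites as possible artifacts or rearrangements, treat single-axis sites as probably somatic, and confirm inheritance in progeny.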